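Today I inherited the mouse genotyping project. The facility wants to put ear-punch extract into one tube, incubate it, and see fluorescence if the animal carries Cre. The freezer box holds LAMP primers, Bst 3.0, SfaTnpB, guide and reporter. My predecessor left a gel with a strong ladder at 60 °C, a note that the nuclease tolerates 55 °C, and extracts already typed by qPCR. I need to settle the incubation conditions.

The natural first move would be a 50–65 °C gradient, keeping the brightest ladder. But the facility will read cleaved reporter, and each activated enzyme supplies plenty of that. I need very little DNA and a nuclease that keeps working. Even 55 °C could leave the assembled reaction dark, whether from heat damage or excess amplicon, which remains unsettled.

So I'll work downward from 54 to 42 °C, two degrees at a time, using roughly 1,000 copies and a water control at each setting. A glowing tube with an empty gel lane counts as success.

The amplification reagents might themselves hamper cutting. I'll add primers, polymerase, both or neither to nuclease with equal portions of heat-inactivated amplicon, and titrate down any offender.

Then I'll retest the cool end down to a few copies per microlitre for 40 minutes. The lowest dependable detection with negative controls wins, and brightness breaks ties. I expect about 48 °C, though anything under 46 °C is exploratory. If an edge wins, I'll widen the range. Finally, I'll run the typed carriers and wild-type littermates, since cooler priming may be less selective.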